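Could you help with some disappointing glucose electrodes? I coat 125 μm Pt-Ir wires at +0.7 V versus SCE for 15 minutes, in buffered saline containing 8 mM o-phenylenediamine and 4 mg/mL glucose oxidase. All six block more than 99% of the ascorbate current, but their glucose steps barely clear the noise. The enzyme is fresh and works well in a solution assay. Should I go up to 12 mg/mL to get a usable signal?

Readings like these arise when the polymer seals the wire while capturing little active enzyme. A few millimolar monomer is enough for a barrier, but good loading may need far more. A higher enzyme-to-monomer ratio does not predict better loading, so tripling the enzyme is a poor first move.

Raise the monomer to 300 mM, which could improve sensitivity by tens of times. Coat several wires with 4 mg/mL enzyme and several with 1 mg/mL, which will probably perform just as well. Include your present bath too, because laboratories disagree about this effect and you need to confirm it on your setup.

Calibrate toward glucose saturation and fit J = Jmax/(1 + KM/[glucose]), where J is current density. A rise in Jmax suggests more active enzyme. Also divide each wire's glucose slope by its hydrogen peroxide slope. About 2% is healthy, whereas a much smaller value with normal peroxide detection implicates the enzyme.

Keep whichever bath gives the least ascorbate current relative to glucose current at 1 mM each.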